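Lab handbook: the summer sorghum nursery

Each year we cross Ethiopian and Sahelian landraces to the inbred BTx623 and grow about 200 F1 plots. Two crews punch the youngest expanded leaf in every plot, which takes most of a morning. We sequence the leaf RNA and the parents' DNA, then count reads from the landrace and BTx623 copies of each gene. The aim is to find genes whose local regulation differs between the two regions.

1. **Sow Ethiopian and Sahelian plots as adjacent pairs in randomised blocks, and have each crew collect pair by pair.** This step matters most. Sharing a nucleus cancels only influences that scale both alleles equally, and alleles can react differently as the morning brightens and warms. Within an hour or two, more genes can shift in ratio with order than differ by origin. Hurrying, matching stages and randomising libraries are no substitute.

2. **Log order, time, crew and position for every tube,** because the model needs them.

3. **Call SNPs from parental DNA and phase them against BTx623.** Swap alleles in the reads, remap, and drop reads that move, since they bias the ratio.

4. **Keep SNPs with both alleles, at least ten reads and an absolute log2 ratio below two in that sample.** This removes doubtful sites, at the cost of extreme true imbalance. Count each assignable read once per gene to avoid inflating precision.

5. **Plot origin against order.** Without overlap, adjustment is extrapolation. Label such differences confounded and collect again, interleaved, even if neither group shows a trend.

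6. **Given overlap, fit each gene with precision weights:** log2(landrace/BTx623) = origin + block + crew + cubic polynomial of order within crew. Crews need separate curves because their pace and routes differ. Add design covariates such as source latitude, and simplify the curve for small collections.

7. **Report the numbers of order genes and origin genes together,** with origin effects before and after adjustment. Under linear drift, unadjusted bias equals the slope times the gap in mean collection time.

8. **Check the counts.** Look for log ratios symmetric about zero, variation beyond counting noise, and closest sibling agreement at shared haplotypes. Passing does not rule out confounding.

Remaining differences support cis divergence in these leaves under these conditions. Adaptation needs separate evidence.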